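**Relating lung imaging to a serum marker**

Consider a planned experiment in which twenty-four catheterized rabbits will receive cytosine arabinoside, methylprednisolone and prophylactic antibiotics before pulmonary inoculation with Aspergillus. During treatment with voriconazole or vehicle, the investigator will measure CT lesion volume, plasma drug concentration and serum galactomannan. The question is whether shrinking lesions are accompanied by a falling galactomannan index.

Assay galactomannan on arrival and after preparation, and read both results before inoculating. Some rabbits start above 3 and remain flat, so their index cannot track their lesions, and end-of-study testing reveals this too late. Experience is limited, but up to about a third may be affected. These are probably false positives, and their uncertain origin is the reason for testing twice.

When a high baseline is recognized only afterward, omit that rabbit's galactomannan from the correlation and retain its pharmacokinetic data. Otherwise, disqualify rabbits above 3, retest weaker positives, and enroll only negative animals.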